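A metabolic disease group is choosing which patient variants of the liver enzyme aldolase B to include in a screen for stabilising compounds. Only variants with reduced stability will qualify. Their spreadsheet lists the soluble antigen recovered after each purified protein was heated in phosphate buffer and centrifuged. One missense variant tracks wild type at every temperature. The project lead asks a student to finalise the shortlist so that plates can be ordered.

**1. Do these data justify leaving that variant off the shortlist?**

They do not. Aldolase B works in cytoplasm containing hundreds of grams of macromolecules per litre. Such crowding favours self-association and alters folding pathways, so a variant can equal wild type in dilute buffer and still be less stable when crowded. Dropping it now could discard a suitable target on a false negative.

**2. What experiment should come before the order?**

The student should heat both proteins with and without a crowder. Prepare each at 1 mg/ml in phosphate-buffered saline, pH 7.4, containing 0.1% polyethylene glycol. Make 40% (w/v) Ficoll 70 in the same buffer. With a positive-displacement pipette, add three parts of stock or buffer to one part of protein, giving 250 μg/ml in 30% or no Ficoll.

Scan 37–70°C first, then use 2°C steps near each transition. Incubate all four combinations together for two hours, at least in triplicate, leaving matched tubes at 4°C. Cool them, centrifuge for 20 minutes at 10,000 × g, and measure the supernatants by polyclonal ELISA. Because Ficoll can distort both sedimentation and detection, confirm the result with cooled samples brought to one low Ficoll concentration before spinning, and match the standards.

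**3. How should the outcome guide the choice?**

Convert readings to percentages of the cold control for that protein and medium, and fit each midpoint, T50. Find ΔT50 = T50(variant) − T50(wild type) in both media, followed by ΔT50(Ficoll) − ΔT50(buffer), all with confidence intervals. If a clear deficit emerges in Ficoll, shortlist the variant and screen it in that medium. A Ficoll titration, with dextran and sucrose comparisons, will help show whether crowding is responsible.

If neither medium reveals a deficit, lower priority is reasonable, although folding inside cells remains untested and activity at 37°C deserves a check. How often buffer hides defects is unknown, so other apparently normal variants need their own tests.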